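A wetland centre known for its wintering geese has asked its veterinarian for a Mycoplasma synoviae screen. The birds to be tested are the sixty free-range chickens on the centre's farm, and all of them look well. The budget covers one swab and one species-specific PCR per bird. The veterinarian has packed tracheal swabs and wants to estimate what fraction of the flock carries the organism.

Start from what has to happen for a tube to turn positive. The bird must be a carrier, the swab must collect the organism, and the PCR must detect what was collected.

Let p be the fraction of birds that are carriers, s the chance that a swab from the chosen site collects the organism from a carrier, and d the chance that the assay then detects it. If false positives are negligible:

Expected positive fraction = p × s × d.

Since d cannot exceed one, even a perfect assay yields only p × s. The single swab should therefore go where s is largest, which depends on where the organism lives in that host.

In apparently healthy wild geese, this argues against the airway. Their mycoplasmas are associated with the cloaca and reproductive tract, as in farmed geese. On limited evidence, a genus-level PCR can be expected to be positive for most cloacal swabs and only a few percent of throat swabs.

These birds, however, are chickens, and M. synoviae colonises their upper airways. Here s is much larger for the trachea than for the cloaca, so the veterinarian should go ahead as planned.

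1. Have an assistant hold each chicken, open its beak, and gently pass a fine sterile synthetic swab through the open glottis to sample the tracheal lining.
2. Put the swab in a labelled tube of PCR-compatible medium, keep it cool, and freeze it that day at −20 °C or below.
3. Extract DNA and run the M. synoviae PCR with positive, negative and internal amplification controls.
4. Dilute or re-extract inhibited samples and retest them, because inhibition lowers d.
5. Divide the positives by the number of birds with valid results, and state the host and swab site.

Because s and d are rarely exactly one, describe the result as the fraction with detectable tracheal carriage.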